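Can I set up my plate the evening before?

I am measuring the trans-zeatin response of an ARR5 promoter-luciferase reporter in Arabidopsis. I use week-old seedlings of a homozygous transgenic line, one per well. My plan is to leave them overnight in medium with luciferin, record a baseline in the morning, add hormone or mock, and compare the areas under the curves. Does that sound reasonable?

Settling overnight is customary, and it can backfire with freshly transfected suspension protoplasts. There, newly delivered plasmid builds up background that hides most cytokinin induction, so you would add luciferin about 6 hours after transfection and hormone an hour afterward.

Your seedlings, however, are stably transgenic. They have expressed the reporter all along, and plating them starts no new buildup from incoming DNA. Go ahead with your overnight plan. Check that the groups have similar baselines, dose them in the morning, and compare the post-treatment areas as you proposed.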